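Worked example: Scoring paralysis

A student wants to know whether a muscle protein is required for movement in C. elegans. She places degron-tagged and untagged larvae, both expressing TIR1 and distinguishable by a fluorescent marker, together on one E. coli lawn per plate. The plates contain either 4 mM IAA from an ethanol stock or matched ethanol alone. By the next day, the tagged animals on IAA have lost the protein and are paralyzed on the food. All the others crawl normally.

Compare the two genotypes within each plate. Food becomes a confounder when treated and control animals occupy different lawns, because about 4 mM IAA or NAA from ethanol can support less bacterial growth than aqueous potassium NAA. Here the paralyzed worms and their mobile neighbors share both lawn and solvent, so neither explains the contrast. Trying a second auxin matters most when a phenotype is faint or missing, and this one is unmistakable. The student should score the paralyzed fraction across replicate plates and attribute the defect to depletion in the ordinary way.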